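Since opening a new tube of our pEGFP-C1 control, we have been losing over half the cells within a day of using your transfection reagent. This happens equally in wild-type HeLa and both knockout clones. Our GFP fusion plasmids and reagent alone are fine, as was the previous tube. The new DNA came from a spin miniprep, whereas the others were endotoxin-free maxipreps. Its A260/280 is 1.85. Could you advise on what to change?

The likeliest cause is endotoxin or other bacterial carryover in the miniprep, which A260/280 does not detect. Please prepare pEGFP-C1 with the same endotoxin-free maxiprep kit as your other plasmids, and keep your transfection conditions unchanged.

To confirm, transfect wild-type HeLa with equal amounts of the fresh prep, the miniprep and either the old tube or a working fusion plasmid. Check concentrations with a fluorescent DNA assay, since absorbance errors alter the reagent-to-DNA ratio.

If you must use the miniprep meanwhile, run it through an endotoxin removal kit and change the medium after four to six hours, but use matched preps for final data. Should the clean prep also kill cells, verify the plasmid by digest or sequencing and retransform from the old tube. A rinse of the empty tube usually recovers enough.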